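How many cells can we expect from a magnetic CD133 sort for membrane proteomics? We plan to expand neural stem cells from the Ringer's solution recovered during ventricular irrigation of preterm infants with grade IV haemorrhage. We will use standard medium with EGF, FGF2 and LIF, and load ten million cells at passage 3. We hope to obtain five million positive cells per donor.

Loss of the marker during long culture is the obvious concern, but passage 3 is early enough to put that aside.

More important is that you start from a rinse. A space that has just been drained has usually given up much of its loose contents, so what is washed out next can be depleted of the very thing you want.

Stem cells in the ventricles probably leave mostly with the standing CSF. Data are sparse, but lavage cultures average about one quarter CD133-positive. Your load would hold around 2.5 million target cells before column losses, and the shortfall could easily be mistaken for bad beads.

Grow the cells from the first bloody CSF instead, drawn before any irrigation, and keep lavage out of it. Centrifuge that syringe at 370 × g for 10 minutes and expand it alone. At roughly 60% positive, ten million cells would contain about six million targets. Stain a sample before sorting, and scale the load to cover donor variation and losses.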